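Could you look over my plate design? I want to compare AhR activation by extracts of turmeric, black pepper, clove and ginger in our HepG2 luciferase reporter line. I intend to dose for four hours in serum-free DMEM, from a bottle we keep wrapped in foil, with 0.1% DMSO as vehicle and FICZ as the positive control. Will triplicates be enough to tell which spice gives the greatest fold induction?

Each reading will reflect the cells' response to both the spice and the liquid around them, and DMEM can contribute a great deal. There is a HepG2 AhR line in which four hours of serum-free DMEM yields roughly 200–300 times as much light as PBS. Foil does not prevent that, and extra replicates cannot remove it. Adding 10% FBS suppresses it, but too erratically to give you a steady control.

Change the dosing liquid first. Aspirate the medium, rinse gently, and give half the plate calcium- and magnesium-free PBS and the other half pure adult human serum. Put DMSO, FICZ and all four extracts in triplicate on each half. Read at four hours and normalize to the DMSO wells on the same half. Both liquids give less background than DMEM with FBS while leaving the reporter inducible.

Compare the two orders, since switching liquids can reverse a ranking, and don't discard a spice for being weak only in PBS. Take the leaders from both halves into CYP1A1 qPCR before choosing your strongest extract.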